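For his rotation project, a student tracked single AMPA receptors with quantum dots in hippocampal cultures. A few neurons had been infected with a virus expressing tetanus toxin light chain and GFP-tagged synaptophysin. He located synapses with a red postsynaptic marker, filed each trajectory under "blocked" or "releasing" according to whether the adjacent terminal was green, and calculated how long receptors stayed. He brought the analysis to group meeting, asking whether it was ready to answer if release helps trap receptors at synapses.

The tracking may be fine, but the "releasing" category needs replacing. Nothing in these movies shows that those terminals release. Each toxin molecule can cut many VAMP2 molecules, so a weakly infected neuron can have silent terminals with no visible GFP. A stricter threshold will still file them as releasing.

This makes the categories look more alike than they should. When a fraction f of control synapses is blocked, the difference in mean dwell time per synapse falls to around (1 − f) of its real size. Collecting further trajectories leaves that bias intact, and a null would be inconclusive.

He should begin by splitting each preparation into sister coverslips. On the same day, some get the toxin virus and the rest get a matched synaptophysin-GFP virus, with equally sparse labeling. He should then track receptors only at synapses with an obvious green terminal in either condition. This matters most, because the controls now contain no toxin and come from the same kinds of infected neurons.

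The dendrites he images should belong to cells without somatic or dendritic GFP, since postsynaptic toxin could itself disturb receptor delivery. With tracking settings held constant, he should average dwell times by synapse and then coverslip, and fit treatment with preparation as a block.

Parallel coverslips provide two checks. Depolarization-evoked FM uptake tests whether green toxin terminals are blocked. Staining for bassoon and intact VAMP2, with terminals chosen before viewing VAMP2, tests the neighbors. Call the VAMP2-negative proportion q for nongreen terminals in toxin cultures, s for green ones, and b for toxin-free cultures. Then f is approximately (q − b)/(s − b). Hidden cleavage has only qualitative support from one culture system, and a small f would rescue his current movies.

Last, he should compare overall firing between conditions. A difference across dishes cannot by itself show that trapping is controlled synapse by synapse.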